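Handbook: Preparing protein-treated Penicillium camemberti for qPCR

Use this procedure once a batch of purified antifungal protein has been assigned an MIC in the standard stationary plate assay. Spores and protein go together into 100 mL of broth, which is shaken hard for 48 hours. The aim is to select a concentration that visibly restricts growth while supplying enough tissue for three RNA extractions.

1. Rehearse the exact culture with a protein-free control and serial halvings from MIC/16 to about MIC/1,000. Plate values can mislead badly, with shaken cultures failing near MIC/60 and reaching only a twentieth of normal mass near MIC/130.
2. Keep the lowest doses even with rich broth or dense inocula, since neither guarantees protection.
3. Weigh the tissue and widen the series until partial growth appears, because these fractions rest on little evidence.
4. Adopt a reproducibly inhibitory dose that supplies your extractions. If nothing grows, dilute further, as multiplying empty flasks gains nothing.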